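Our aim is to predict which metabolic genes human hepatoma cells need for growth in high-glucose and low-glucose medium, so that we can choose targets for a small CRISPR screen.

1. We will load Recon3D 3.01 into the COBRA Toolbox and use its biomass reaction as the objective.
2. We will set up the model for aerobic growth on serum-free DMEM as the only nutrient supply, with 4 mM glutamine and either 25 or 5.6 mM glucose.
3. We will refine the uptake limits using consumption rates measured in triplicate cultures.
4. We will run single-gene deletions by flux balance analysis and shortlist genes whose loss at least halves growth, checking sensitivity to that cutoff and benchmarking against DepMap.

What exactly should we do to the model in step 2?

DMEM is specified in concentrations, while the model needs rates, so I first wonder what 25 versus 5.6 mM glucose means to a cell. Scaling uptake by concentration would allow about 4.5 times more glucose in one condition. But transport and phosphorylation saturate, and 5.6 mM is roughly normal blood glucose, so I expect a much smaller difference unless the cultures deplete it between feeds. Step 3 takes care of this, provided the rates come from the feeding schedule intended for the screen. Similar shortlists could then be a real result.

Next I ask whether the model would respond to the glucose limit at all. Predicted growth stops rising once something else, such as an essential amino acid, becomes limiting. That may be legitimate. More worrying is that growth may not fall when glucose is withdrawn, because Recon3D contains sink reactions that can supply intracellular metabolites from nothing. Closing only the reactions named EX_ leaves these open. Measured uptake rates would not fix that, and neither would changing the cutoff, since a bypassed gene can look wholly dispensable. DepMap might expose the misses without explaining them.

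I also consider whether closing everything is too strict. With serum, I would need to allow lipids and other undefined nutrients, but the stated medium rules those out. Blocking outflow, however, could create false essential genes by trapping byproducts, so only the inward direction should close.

That leaves the question of whether the network can build phospholipids once nothing supplies fat. In Recon3D 3.01, growth drops to zero at either glucose level, something found in a limited set of computational experiments rather than worked out beforehand. The triglyceride sink supplies generic acyl groups, Rtotal, Rtotal2 and Rtotal3, which biomass lipids need and fatty acid synthesis never reaches. Reopening it would provide free carbon and hide the lipid synthesis genes your screen might find.

I would connect them by adding a reversible cytosolic reaction that turns one each of palmitoyl-CoA, stearoyl-CoA, oleoyl-CoA and octadecadienoyl-CoA into four Rtotal-CoA, assuming equal shares, plus reversible conversions from Rtotal-CoA to Rtotal2-CoA and Rtotal3-CoA. Then I would close all inward boundary flux except DMEM components, water and oxygen, and set provisional limits for the two media.

One blocked donor disables the pool, so test each with a temporary demand, remembering that linoleate cannot be synthesised. Also confirm that the repair creates no ATP or carbon without uptake. The growing models can then go to step 3.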